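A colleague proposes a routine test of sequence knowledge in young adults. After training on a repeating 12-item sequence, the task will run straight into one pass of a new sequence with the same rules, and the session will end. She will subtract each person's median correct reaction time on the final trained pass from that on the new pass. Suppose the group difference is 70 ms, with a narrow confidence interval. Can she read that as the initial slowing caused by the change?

A hasty score can understate initial slowing when it averages many repetitions of a new sequence, over which people may recover, or uses a return block that is still recovering as its baseline.

Her design has neither feature. The new sequence appears once and the session stops, so no later repetitions dilute the cost and the baseline comes entirely before the change. Any surprise is part of the slowing she is describing. She should keep her subtraction and report 70 ms, with its interval, as the average cost over the first pass.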